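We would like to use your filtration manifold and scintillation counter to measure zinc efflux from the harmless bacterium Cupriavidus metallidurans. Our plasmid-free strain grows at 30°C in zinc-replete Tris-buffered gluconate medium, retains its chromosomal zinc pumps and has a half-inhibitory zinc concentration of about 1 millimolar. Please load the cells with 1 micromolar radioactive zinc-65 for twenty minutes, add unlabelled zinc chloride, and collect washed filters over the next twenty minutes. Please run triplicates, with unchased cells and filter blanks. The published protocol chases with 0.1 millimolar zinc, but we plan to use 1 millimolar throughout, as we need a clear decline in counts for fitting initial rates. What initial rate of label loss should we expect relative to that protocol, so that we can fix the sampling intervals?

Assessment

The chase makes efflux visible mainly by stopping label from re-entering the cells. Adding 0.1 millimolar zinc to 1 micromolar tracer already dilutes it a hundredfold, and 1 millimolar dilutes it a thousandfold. Those ratios alone do not tell us how much re-entry is blocked, since that depends on the importers' affinity. They also ignore where the cold zinc goes. Why does 1 millimolar halve this strain's growth? Presumably because export no longer holds internal zinc down. If the exportable pool grew tenfold while pumping only doubled, for illustration, each labelled atom would leave at a fifth of its former rate. The counts would then suggest weaker efflux even though more zinc was being exported.

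Reduced re-entry pulls the other way, so logic takes us only as far as a risk. The outcome has been measured experimentally: near the inhibitory concentration, these cells tend to fill with zinc and lose tracer more slowly. It rests on little data, and I would not extend it to resistant strains.

You will probably get a shallower decline from the stronger chase, so let us run the triplicates at 0.1 millimolar with the existing schedule. We should also check total cell zinc before and after the chase in matched tracer-free samples.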